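A microbiologist would naturally assume that opening up a bacterial surface helps a wall-binding probe to stick. Yet add EDTA for that purpose, and some species that normally light up go dark. Possibly it carries off their binding sites, or metal ions that binding requires.

A biochemist uses EDTA to take ribosomes apart, and gets a related surprise. Without magnesium, the RNA slackens and lets certain proteins go, so true components look like outsiders. Both researchers risk describing what their treatment left behind as what was originally there.

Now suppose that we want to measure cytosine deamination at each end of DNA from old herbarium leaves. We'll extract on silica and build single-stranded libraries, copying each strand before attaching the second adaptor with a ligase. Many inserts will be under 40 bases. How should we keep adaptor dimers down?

We need to attack one part of a mixture while measuring a susceptible part beside it, and any spillover will lower our measurement. Size won't separate these dimers, so you might put uracil in the first adaptor and digest with UDG and APE 1. But then UDG becomes our EDTA, and the leaves' deaminated cytosines, being uracils, become our vanishing binding sites. We could conclude that the leaves are better preserved than they are.

In ancient DNA libraries made with topoisomerase, digestion erases the 3′ C-to-T rise even after copying. The 5′ rise inexplicably survives, and yield and mapping look normal. For our ligase protocol, that's only a suspicion, since a copy carrying both adaptors before digestion may be protected.

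So start with an HPLC-purified first adaptor carrying dSpacer, a stable abasic analogue, instead of uracil. Skip both enzymes and use uracil-tolerant polymerases, which should preserve both signals. Test a blank and an input series, because dSpacer is the weaker suppressor at very low input. If dimers force you towards digestion, first compare treated and untreated aliquots of one extract, and accept it only if the damage curves agree at each end.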